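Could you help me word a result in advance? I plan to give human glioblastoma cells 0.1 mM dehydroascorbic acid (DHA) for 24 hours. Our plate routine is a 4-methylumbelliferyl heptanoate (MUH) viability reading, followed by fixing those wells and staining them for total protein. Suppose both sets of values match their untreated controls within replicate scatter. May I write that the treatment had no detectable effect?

Yes. A flat MUH reading is unresolved when it stands alone, because in glioblastoma cells at 4 mM DHA it barely changes while the protein stain sulforhodamine B drops by up to about half. Your routine already measures protein in the very same wells, and in the case you describe that second readout agrees, so you need no further assay. Give each measurement as a percentage of its own untreated control, show the scatter, and write that 0.1 mM DHA had no detectable effect on either at 24 hours.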